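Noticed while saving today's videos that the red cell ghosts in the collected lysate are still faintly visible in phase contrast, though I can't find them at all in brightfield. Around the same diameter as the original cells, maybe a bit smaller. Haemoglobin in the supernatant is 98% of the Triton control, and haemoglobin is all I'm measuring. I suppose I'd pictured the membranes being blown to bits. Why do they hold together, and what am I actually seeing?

You're seeing the emptied membranes, which is exactly what successful red cell lysis normally leaves behind. With 98% haemoglobin release, there is nothing to fix.

They hold together because lysis only needs holes. Once the membrane becomes leaky, salt and water enter, the cell swells, and haemoglobin escapes through openings that relieve the pressure. The lipid bilayer is supported by an elastic mesh of spectrin and actin, so it survives and can even reseal. Triton actually dissolves the bilayer, which is why that control looks different.

- They vanish in brightfield because the haemoglobin that absorbed and refracted light is now at about the same concentration inside and out, and the membrane is only nanometres thick.
- They show in phase contrast because it converts the tiny delay in light passing through the membrane into contrast, most clearly at the rim.
- They can look smaller because a disc rounds up into a narrower sphere. For a human cell, the same membrane area goes from roughly 8 µm across to about 6.5 µm.

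Carry on as you are. Ghosts scatter a little light, so if you ever see a raised baseline near 700 nm, spin at about 15,000 to 20,000 g for 10 to 15 minutes and read the supernatant.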